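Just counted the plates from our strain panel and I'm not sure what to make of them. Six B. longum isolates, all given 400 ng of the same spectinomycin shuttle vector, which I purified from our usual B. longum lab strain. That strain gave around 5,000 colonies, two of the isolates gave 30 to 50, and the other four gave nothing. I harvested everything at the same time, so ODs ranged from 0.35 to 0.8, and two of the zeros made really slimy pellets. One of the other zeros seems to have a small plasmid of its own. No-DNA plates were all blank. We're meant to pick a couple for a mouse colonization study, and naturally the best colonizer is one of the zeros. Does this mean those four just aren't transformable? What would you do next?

No, one attempt can't establish that. Restriction is my best bet. Restriction systems differ within B. longum, so your lab strain's methylation may not protect the plasmid in other isolates. It can even do worse than unmethylated DNA, though how often is unclear. I'd focus on the best colonizer:

- Remake the vector in dam/dcm negative E. coli, and compare equal amounts of both preps on one batch of cells.
- Repeat at OD 0.4 to 0.5 with 1 to 2 µg, recover anaerobically for three hours, and plate everything.
- If it's slimy, try another growth sugar and extra cold washes to reduce exopolysaccharide.
- If it carries the small plasmid, try an unrelated replicon in case they're incompatible.
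- If it still fails, sequence its methylome, then remove or methylate the vector's target sites.

One verified transformant is enough, so the two isolates giving 30 to 50 are usable backups. Check plasmid retention without spectinomycin before dosing mice. If you only need tracking, a spontaneous rifampicin-resistant derivative avoids transformation altogether.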